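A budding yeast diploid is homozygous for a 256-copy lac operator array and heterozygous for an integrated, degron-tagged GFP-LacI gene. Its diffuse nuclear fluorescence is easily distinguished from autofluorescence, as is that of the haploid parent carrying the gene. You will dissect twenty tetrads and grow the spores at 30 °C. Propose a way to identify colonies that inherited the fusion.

Model answer: The label is a tight binder with a shortened life. If such molecules are destroyed while attached, sites empty faster and hold less protein at a given free concentration. This is probably why degron-tagged GFP-LacI makes much fainter spots than stable protein, and why weak expression is preferable for low-background locus tracking.

That may well happen in these colonies. However, the question is only whether the gene is present, and the diffuse nuclear signal reveals that whether the operators are full or empty.

Ordinary fluorescence screening will therefore do. Image growing cells from each colony at fixed settings, with the labelled parent and an unlabelled strain as references. Score glowing nuclei as positive, and expect two positive colonies per complete tetrad.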